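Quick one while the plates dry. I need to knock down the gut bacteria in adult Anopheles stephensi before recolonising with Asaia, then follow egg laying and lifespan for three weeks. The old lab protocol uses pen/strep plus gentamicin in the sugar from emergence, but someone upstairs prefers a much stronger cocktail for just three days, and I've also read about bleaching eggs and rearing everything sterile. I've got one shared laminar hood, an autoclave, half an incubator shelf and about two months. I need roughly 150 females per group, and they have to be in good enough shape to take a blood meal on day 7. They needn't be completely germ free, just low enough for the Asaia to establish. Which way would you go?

I'd use your old protocol, with a washout before adding Asaia. You only need a knockdown, and stronger doses risk affecting feeding, fecundity and lifespan.

1. Put rinsed pupae in clean cages, allowing about 200 females per group, plus males for mating.
2. From emergence to day 4, give sterile 10% sucrose with your usual doses, typically 10 U/ml penicillin, 10 µg/ml streptomycin and 15 µg/ml gentamicin. Replace feeders daily.
3. Switch to plain sterile sugar on day 4 for at least 24 hours to limit carryover.
4. On day 5, offer washed Asaia at about 10⁸ cells/ml in sugar for 24 to 36 hours.
5. Give only water overnight, then blood feed on day 7 and keep the engorged females.

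Include untreated and antibiotic-only groups so you can separate the drugs' effects from Asaia's.

Run a one-week pilot first, plating about ten surface-sterilised females after washout and again after recolonisation, on both LB and Asaia medium. Resident Asaia can survive treatment, so use a marked strain if you have one. You'll still have time for two overlapping cohorts.

The stronger three-day cocktail is your fallback if too many bacteria survive, with a two-day washout. Sterile rearing is better when you must exclude antibiotic effects entirely, but it's a poor fit for your numbers, space and deadline.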